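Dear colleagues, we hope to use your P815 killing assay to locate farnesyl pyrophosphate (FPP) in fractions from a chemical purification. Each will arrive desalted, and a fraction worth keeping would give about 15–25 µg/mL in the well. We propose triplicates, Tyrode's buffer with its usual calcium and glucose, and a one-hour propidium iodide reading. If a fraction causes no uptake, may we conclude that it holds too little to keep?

A bioassay reports only the material that gets to the cells. If the assay medium can turn some of it into an insoluble deposit, the detection limit rises, and a negative no longer means that little was supplied.

FPP can precipitate in buffers containing calcium, even though it cannot kill without that ion. This is a likely, though unproven, reason why our cells need approximately 30–60 µg/mL in Tyrode's. Your useful fractions fall below that range, so they could look just like empty ones, and you would pour away product.

We suggest letting each fraction sit with the cells in calcium-free saline before supplying calcium, which lowers the limit for FPP to around 9–12 µg/mL. Please send samples at 5× in 0.9% NaCl. We will add 20 µL to 80 µL of twice-washed cells in saline and dye, leave them for ten minutes, then bring CaCl₂ to 2 mM and record for an hour. Alongside, we will run pure FPP at 6, 9, 12, 18 and 30 µg/mL. Keep every fraction until those standards, given the same ten minutes before calcium, confirm that we can detect the amount you care about.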